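A reporter for a light-controlled RNA editor can glow in cells kept dark. Illumination governs only delivery of the editing enzyme, which is abundant and active enough to work undelivered.

Similarly, fibroblasts whose damage-response protein p53 is held down by large T still activate its targets under prolonged, severe DNA damage, probably because some p53 escapes restraint. Neither "off" state removes the underlying capacity.

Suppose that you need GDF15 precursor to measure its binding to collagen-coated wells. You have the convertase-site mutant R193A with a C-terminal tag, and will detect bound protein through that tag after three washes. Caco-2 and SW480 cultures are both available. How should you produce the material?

Here too, an obstacle is being asked to serve as complete removal, and activity may get past it.

| Case | Obstacle | What remains |
|---|---|---|
| Editor | Darkness | Active enzyme |
| Fibroblast | Large T | p53 protein |
| GDF15 | R193A | Proteases and other possible sites |

Cut protein would keep the tag, so you would overestimate the precursor supplied and could misassign the binding.

The analogy cannot choose your host. It is a particular finding, from blots alone, that R193A works in SW480 but yields mature-sized protein in Caco-2, possibly through residues 209–212. Scan the whole precursor for convertase motifs, and start with SW480. In any line you use, compare reduced medium from mutant, wild type and empty vector. Divide mature signal by mature plus precursor, and accept the mutant only where that fraction is negligible.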